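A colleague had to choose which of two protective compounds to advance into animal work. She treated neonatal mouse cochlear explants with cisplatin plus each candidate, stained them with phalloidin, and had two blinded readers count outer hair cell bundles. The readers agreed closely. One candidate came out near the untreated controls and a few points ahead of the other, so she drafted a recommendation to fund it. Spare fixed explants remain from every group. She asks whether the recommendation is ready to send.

The recommendation should wait until the bundles are shown to have cells under them. Cisplatin can decapitate hair cells, leaving bundles that both readers would mistake for survivors. Expect an error of several percent, which is comparable to the winning margin. If the candidates leave different proportions of remnants, their order could change.

Label the spare explants, including controls, with phalloidin and anti-myosin VIIa. At matched positions and over equal lengths, follow each bundle downward through single optical sections, because flattened images can lend it a neighboring body. Accept it as an intact cell only if it has its own body. List bodiless bundles and bundleless bodies separately.

For each candidate and region, compute 100 × mean treated intact count / mean control intact count. Subtracting a standard allowance will not help, because the decapitation rate is poorly established and may differ between candidates.

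Advance the leader on these grounds only if its advantage persists and is convincing given the variation among explants. Otherwise, report that this assay does not separate them.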